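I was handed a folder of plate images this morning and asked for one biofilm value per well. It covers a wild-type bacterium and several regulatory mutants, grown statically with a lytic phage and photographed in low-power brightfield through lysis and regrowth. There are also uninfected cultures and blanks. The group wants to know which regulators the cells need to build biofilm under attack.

My instinct is to threshold generously so that faint colonies survive, but that only protects against undercounting. After lysis, matrix-poor strains can form large clumps that wild type lacks. I could score those as biofilm and erase the very defect we are seeking, and my present controls might never show it.

I therefore need a strain deleted for matrix synthesis, grown alongside the others with and without phage throughout. Evidence for this clumping is narrow, so those wells will decide whether I filter.

I will invert, normalize local contrast, blur, threshold uniformly, and median-filter. If the infected null's objects are larger than mature wild-type colonies, I will put an area ceiling between them and apply it everywhere. Each well's value will be the summed inverted intensity of what remains, with clumps reported separately.

On reserved wells, I want the null near zero, real colonies intact, and conclusions stable at neighboring ceilings. A matrix reporter should confirm the ranking independently. If sizes overlap or growth is confluent, I will ask for matrix labeling instead.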